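A worm microscopist would naturally assume that near-boiling water destroys fluorescent proteins. In fact, a brief dip removes most of a nematode's background gut fluorescence, by an unknown mechanism, while membrane-anchored reporters generally stay bright and in place.

A histologist might likewise expect alkaline peroxide bleach to ruin probes bound to RNA in a tissue section. Once their amplifiers are assembled, however, they survive well enough to give countable spots. The chemistry differs, but each readout rests on something small that withstands rough treatment.

**Exercise**

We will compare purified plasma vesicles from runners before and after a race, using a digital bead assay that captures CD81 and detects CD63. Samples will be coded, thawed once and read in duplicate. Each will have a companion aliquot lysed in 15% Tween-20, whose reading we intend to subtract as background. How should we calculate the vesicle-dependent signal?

**Solution**

The subtraction presumes that nothing detectable remains of a destroyed object. Wherever a durable part is enough for detection, that presumption counts real signal as background. Tween-20 corresponds to the heat or bleach, and membrane bearing both markers to the surviving reporter or probe. The difference will understate the vesicle signal, perhaps suggesting that there is none.

It may even be negative, which neither comparison predicts. At 15%, Tween-20 can raise this reading roughly 2.7-fold, probably by splitting vesicles into several pieces that each register. The figure is too thinly supported to serve as a correction factor.

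Prepare the companions by cooled sonication without detergent instead. About 20 minutes brings the signal near background, but confirm the plateau with a series from 0 to 30 minutes. Assay equal inputs and, using average enzymes per bead, calculate the remaining fraction as (sonicated − blank)/(untreated − blank). If it is near zero, report untreated minus blank as the signal.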